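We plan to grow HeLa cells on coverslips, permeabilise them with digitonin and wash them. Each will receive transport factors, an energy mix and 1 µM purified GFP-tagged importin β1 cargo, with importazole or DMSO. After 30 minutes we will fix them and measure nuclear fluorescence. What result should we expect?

Comments: A broad inhibitor is being judged through an introduced marker. That misleads when treatment changes how much marker cells contain, as when mating pheromone brightens yeast reporters regardless of their promoter. In transfected cells, importazole can lower total tagged protein and inflate an apparent import block. Labs differ on this, so check such experiments with whole lysates and a same-tag, non-nuclear control.

That problem needs cells that make the cargo. Yours comes from a tube, equally in both arms, so dimmer nuclei can be read as reduced import.

1. Prepare one import mix and divide it.
2. Add importazole or an equal volume of DMSO.
3. Incubate for 30 minutes, wash and fix.
4. Image at identical settings, expecting weaker nuclear fluorescence with the drug.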